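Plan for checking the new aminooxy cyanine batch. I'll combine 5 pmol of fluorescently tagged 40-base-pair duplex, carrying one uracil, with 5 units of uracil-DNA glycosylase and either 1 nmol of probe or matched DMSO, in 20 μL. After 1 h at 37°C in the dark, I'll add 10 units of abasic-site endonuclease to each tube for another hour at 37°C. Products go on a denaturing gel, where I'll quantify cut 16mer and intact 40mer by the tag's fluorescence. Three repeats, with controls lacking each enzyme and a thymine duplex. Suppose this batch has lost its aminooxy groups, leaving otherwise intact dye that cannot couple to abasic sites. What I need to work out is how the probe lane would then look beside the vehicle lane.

The assay reports coupling as protection. Glycosylase creates an abasic site, an active aminooxy probe converts its aldehyde to an oxime, and the adduct resists endonuclease cutting. A dead batch could therefore pass falsely if free dye suppressed cutting by another route. The enzyme-omission and thymine controls would miss this, because they are expected to remain intact anyway.

The most obvious route is endonuclease inactivation, since 50 µM dye remains throughout digestion and cyanines can aggregate or associate with proteins and DNA. However, with the usual APE1 definition of roughly 20 pmol cut per unit per hour, 10 units provide about a fortyfold excess over the 5 pmol of substrate. The dye would have to remove well over 90% of the activity, and do so quickly, because most cutting should occur within minutes. Nothing about an otherwise intact, unreactive dye suggests such potency, and partial inhibition would disappear in the one-hour endpoint.

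Glycosylase inhibition would also leave intact 40mer, but 5 units acting for an hour provide a still larger reserve, making that route less likely again.

The probe lane should therefore look essentially like the vehicle lane, with nearly all tag fluorescence in the cut 16mer, the same small residue of intact 40mer, and no dye-shifted adduct. The thymine and enzyme-omission controls should remain largely intact, apart from some spontaneous abasic-site breakage when only glycosylase is present. The absence of protection would correctly indicate that the batch cannot couple.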